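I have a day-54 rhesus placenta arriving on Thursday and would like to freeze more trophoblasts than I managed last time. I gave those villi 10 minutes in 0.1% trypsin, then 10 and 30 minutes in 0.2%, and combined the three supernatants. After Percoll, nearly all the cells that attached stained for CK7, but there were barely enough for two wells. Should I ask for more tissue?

First, keep digesting the tissue you already get. You stopped at minute 50, about when the useful trophoblasts may begin to come free.

On Thursday, run those three rounds but exclude them from your stock. Give the remaining villi five further 30-minute digests in 0.2% trypsin, agitating at 37 °C. After each, let the pieces settle, draw off the liquid and bring it to 10% serum. Pellet and combine these five harvests, filter through gauze and nylon mesh, and spin over 30%/65% Percoll for 20 minutes. Wash the interface cells and freeze them in 10% DMSO, reserving some for a collagen plate.

Expect many more cells, better attachment and little stroma after the gradient and plating.

Plate the early material too, and stain both cultures at 24 hours for CK7, vimentin and nuclei. Your previous stain could not reveal cells carrying both markers, the main early impurity. Subtract those from the CK7 count and divide by total nuclei, aiming for at least 90%.

The exact changeover is not well established, so test all eight rounds individually when qualifying a trypsin lot.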